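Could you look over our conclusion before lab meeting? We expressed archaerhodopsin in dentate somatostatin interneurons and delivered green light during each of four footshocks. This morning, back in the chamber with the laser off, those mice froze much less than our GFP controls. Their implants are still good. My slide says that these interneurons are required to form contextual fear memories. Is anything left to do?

Yes. A memory may have formed that emerges only when those cells are silenced again. Test each mouse without shocks in both a novel context and the training chamber, counterbalancing order. Record two minutes off, three on at training settings, and two off. Compare light-period minus first-period freezing against your GFP controls.

A reversible rise in either context indicates stored fear, provided opsin mice shocked without light show none. Somatostatin silencing can work in novel surroundings, whereas other manipulations may need the training context. Labs' findings are mixed, so check both before keeping that slide.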